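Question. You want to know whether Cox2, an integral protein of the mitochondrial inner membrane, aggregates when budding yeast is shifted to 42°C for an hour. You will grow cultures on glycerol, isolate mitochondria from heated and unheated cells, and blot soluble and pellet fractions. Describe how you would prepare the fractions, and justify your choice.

Model answer. The assay identifies a substance by where it ends up. Any collected solid can carry other material with it, and assigning the whole to one component overestimates that component. Chemists meet this when they precipitate cellulose to measure attached polymer: free crosslinked particles come down too and are counted as grafted.

Here, Cox2 in incompletely dissolved membrane or loose assemblies could sediment beside resistant aggregates. If heating increases that material, the unheated control will miss it and aggregation will be overstated. Human COX2 from cells depleted of the protease LONP1 can pellet after mild extraction yet be largely released by sonication. For heated yeast this is only a suspicion, which comparing sonicated and unsonicated extracts should settle.

I would extract both preparations at 1 mg/mL in 1.5% dodecyl maltoside for 30 minutes on ice, then sonicate half of each, starting with eight 5-second pulses. The power should leave a known aggregate insoluble while an unaffected membrane protein is extracted. After identical spins at 20,000 × g for 15 minutes, I would calculate pellet/(pellet + supernatant). A heat-induced excess that withstands sonication supports aggregation, whereas one that disperses should be reported as sonication-sensitive, with its folding unknown.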